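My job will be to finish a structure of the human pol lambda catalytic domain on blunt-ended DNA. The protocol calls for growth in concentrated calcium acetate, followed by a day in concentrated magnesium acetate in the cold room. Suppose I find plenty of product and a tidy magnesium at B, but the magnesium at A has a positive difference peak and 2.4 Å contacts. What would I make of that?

I would suspect leftover calcium. It can still be the majority ion at A after this soak, though that rests on refined occupancies from one crystal form. Neither my product nor my tidy B site demonstrates exchange at A. Sodium would explain the long contacts, but not the extra density.

I'll run magnesium, sodium and calcium/magnesium versions with loose restraints and compare maps, B-factors and distances. If the mixture clears the peak, I'll keep it with refined occupancies, without claiming that calcium made the product.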